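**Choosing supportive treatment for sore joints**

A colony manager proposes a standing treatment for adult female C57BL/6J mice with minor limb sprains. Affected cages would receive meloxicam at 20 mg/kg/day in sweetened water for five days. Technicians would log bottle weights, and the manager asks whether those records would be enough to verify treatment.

The warning sign is five days of dosing in females. This regimen inflames the gut, and roughly a tenth of otherwise healthy females reach humane endpoints. Even full intake leaves plasma below the estimated therapeutic range late in the light phase. Bottle logs reveal neither problem.

Ask the veterinarian to evaluate carprofen, which gives more constant levels but has yet to prove a better painkiller. Track weight daily, measure morning and evening plasma after the first day, and confirm reduced limping and gut safety. Leave meloxicam water out of the standing treatment and validate carprofen first.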